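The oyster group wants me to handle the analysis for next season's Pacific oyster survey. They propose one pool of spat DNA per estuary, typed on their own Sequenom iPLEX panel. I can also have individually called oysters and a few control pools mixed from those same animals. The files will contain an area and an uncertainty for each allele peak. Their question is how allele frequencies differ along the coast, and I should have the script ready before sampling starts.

Subtract each peak's uncertainty before forming proportions, calibrate on all three genotype means, and run an unsubtracted version alongside. That's what I'll recommend. In Black Tiger shrimp on this platform, subtraction can pull homozygote clusters much tighter while leaving heterozygotes almost still, and the parallel run will settle its use on the oyster panel. If I used the uncertainties only as quality flags, I could be passing needless scatter into every estuary's estimate.

First, I'll compute x = area_A − uncertainty_A and y = area_B − uncertainty_B. Single oysters and pools must get identical treatment, since one calibrates the other.

Second, I'll reject assays with x + y below 3 and only then raise any negative value to zero. The B proportion will be p = atan2(y, x)/(π/2), with the angle in radians.

Third, I'll group the individuals by call at each SNP and record the mean and standard deviation of p for AA, AB and BB. Wide gaps relative to the spreads will tell me which SNPs should give the best pool estimates.

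Fourth comes calibration. The familiar heterozygote adjustment is tempting, but it only fixes the middle. Shrimp homozygotes can remain about a quarter of the scale from the ends even after subtraction, and an offset like that here would make an absent allele look common. I'll draw straight segments from (mean_AA, 0) to (mean_AB, 0.5) to (mean_BB, 1) and read each pool off them. Anything past an outer mean becomes 0 or 1.

Last, I'll rebuild the means and pool estimates from raw areas and compare both versions with the control pools' counted frequencies. I'll look especially at scarce alleles, whose small peaks subtraction might erase. Where separation improves and control errors don't rise, the estuary pools get subtraction. Elsewhere they get raw areas, calibrated against their own three means.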